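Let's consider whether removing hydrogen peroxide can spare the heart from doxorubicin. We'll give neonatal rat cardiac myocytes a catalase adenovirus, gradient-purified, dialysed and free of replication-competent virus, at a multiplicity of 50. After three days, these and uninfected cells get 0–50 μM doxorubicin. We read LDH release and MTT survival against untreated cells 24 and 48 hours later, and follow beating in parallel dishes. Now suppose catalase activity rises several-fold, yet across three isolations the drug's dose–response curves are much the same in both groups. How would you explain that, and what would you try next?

Let's draw two possibilities: either extra catalase gives no protection, or it protects and something cancels the benefit. Since our comparison cells are uninfected, the virus could be that something. But neonatal myocytes generally tolerate purified, replication-defective adenovirus at this multiplicity for five days. Injury large enough to hide substantial protection should show up in our zero-doxorubicin wells as higher LDH, lower MTT or poorer beating. Subtler sensitisation would have to match the benefit across doses, both times and both assays. We can regard that as unlikely.

Next we ask where the enzyme sits. Catalase is normally sent to peroxisomes, with some excess possibly remaining in the cytosol, while doxorubicin accumulates in nuclei and mitochondria. Peroxide made there can react with nearby iron or thiols before reaching our enzyme. A several-fold rise in lysate activity therefore needn't mean much less peroxide at those sites. That limits how broadly we can interpret the result. Doxorubicin also poisons topoisomerase IIβ, causing DNA damage that catalase would not prevent.

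So we take the overlapping curves as a real negative: raising ordinary catalase does not protect these cells from acute doxorubicin injury, most likely because the peroxide it can reach is not what limits survival. Next we would challenge the cells with added hydrogen peroxide to confirm that the enzyme protects intact myocytes. Then we would compare ordinary and mitochondrially targeted catalase, with an empty vector and a mitochondrial peroxide sensor, and test dexrazoxane or topoisomerase IIβ knockdown alongside, concentrating on roughly 0.1–2 μM doxorubicin. Rescue by targeted catalase would point to local peroxide. Lower mitochondrial peroxide without rescue, together with protection by knockdown, would point to topoisomerase-mediated damage.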